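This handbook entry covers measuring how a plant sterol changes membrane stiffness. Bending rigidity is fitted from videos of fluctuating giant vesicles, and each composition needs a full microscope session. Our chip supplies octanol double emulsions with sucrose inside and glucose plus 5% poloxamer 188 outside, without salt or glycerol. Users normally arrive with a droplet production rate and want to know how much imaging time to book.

1. Before booking, count dye-retaining, membrane-labelled vesicles in a pilot batch. Production rates can mislead because, without glycerol, 5% poloxamer may break vesicles as octanol detaches. Labs see anything from dependable survival to almost none, and the difference is unexplained.
2. If yours break, try 0.1% w/v outside, since excess surfactant may be responsible.
3. If oil caps then linger, confine the flow at about 1 mm/s, increase lipid or anionic content, or centrifuge for one minute at 2,000 × g. Recheck afterwards, because these aids to separation rest on one setup.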